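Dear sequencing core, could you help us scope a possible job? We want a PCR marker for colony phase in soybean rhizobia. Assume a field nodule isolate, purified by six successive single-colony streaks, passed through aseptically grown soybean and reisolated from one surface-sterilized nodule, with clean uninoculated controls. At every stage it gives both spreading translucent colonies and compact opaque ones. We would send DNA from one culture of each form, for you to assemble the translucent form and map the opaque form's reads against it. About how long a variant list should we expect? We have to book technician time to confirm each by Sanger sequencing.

If the two forms are phases of one clone, the list should be short, perhaps zero to ten real differences, and the switch might be an inversion or mobile element that ordinary variant calling misses. That estimate depends on whether the purification really established a single clone.

Six streaks would normally settle this. However, spreading translucent rhizobial colonies usually owe their appearance to abundant exopolysaccharide, which also holds cells together. A colony can therefore start from a clump containing two organisms, and a compact partner can travel through successive streaks inside the slime.

The plant passage seems an independent safeguard, but a soybean nodule can house more than one strain, including passengers unable to nodulate alone. Surface sterilization spares everything inside. Clean uninoculated controls make contamination from seeds or the growth system unlikely, while saying nothing about a companion already in the inoculum.

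That leaves the appearance of both forms at every stage. Rapid reversible switching would produce it, but so would a persistent pair, and nothing described shows a verified single cell giving rise to both. For a slimy field isolate, a mixture seems somewhat the likelier reading, although true switching remains credible. Mapping would then compare different strains or species, and the resulting PCR marker would identify an organism rather than a phase.

The working expectation should therefore be tens of thousands of variants or more, or largely unmapped reads if the partner is distant, which is far beyond Sanger confirmation. Technician time should not be booked yet. First sequence 16S and recA from each form, since 16S alone separates bradyrhizobia poorly. Different sequences or mixed traces would call for separating the organisms and assembling each independently, whereas clean, identical sequences would justify the proposed mapping, with Sanger work booked once the count is known.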